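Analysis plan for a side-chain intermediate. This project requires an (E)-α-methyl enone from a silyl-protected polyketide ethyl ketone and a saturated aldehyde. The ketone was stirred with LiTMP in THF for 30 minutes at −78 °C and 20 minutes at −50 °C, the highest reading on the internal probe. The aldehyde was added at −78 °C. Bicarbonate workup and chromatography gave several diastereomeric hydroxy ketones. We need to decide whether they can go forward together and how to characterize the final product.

The internal temperature never exceeded −50 °C during enolization. Pooled adducts from complex ethyl ketones can give about one quarter Z alkene when the LiTMP enolate has been above −30 °C, but that did not happen here. We will combine the diastereomers and proceed normally, expecting high E selectivity. There is no reason to remake the batch or screen temperatures.

1. We will pool all fractions containing the aldol adducts, remove the solvent and record the combined mass. The individual diastereomers need not be separated or assigned.
2. We will acetylate the mixture in THF with acetic anhydride (4 equivalents) and DMAP (5 equivalents), allowing 30 minutes at 0 °C. The acetates will be purified after a quench with pH 7 buffer.
3. We will expose the acetates to DBU (35 equivalents) in THF at room temperature overnight, then quench with the same buffer and work up.
4. We will acquire a proton spectrum of the crude enone. The E β-vinyl resonance should fall near δ 6.6, with any Z resonance normally further upfield. The percentage of E will be 100 times the E integral divided by the sum of both integrals. If no Z signal is visible, we will report it as undetected and state the detection limit.
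5. We will purify the enone and establish its geometry through an NOE between the α-methyl group and the γ-protons. Carbon NMR and accurate mass will complete the usual characterization.
6. We will calculate the isolated yield from the original ketone charge, taking roughly 60–65% across the three reactions as a guide.

Selectivity can vary with substrate, so the report will give the measured ratio alongside the reaction conditions. No isomer separation is scheduled. Once the routine spectra confirm its identity and purity, the enone will move to the next stage of the synthesis.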